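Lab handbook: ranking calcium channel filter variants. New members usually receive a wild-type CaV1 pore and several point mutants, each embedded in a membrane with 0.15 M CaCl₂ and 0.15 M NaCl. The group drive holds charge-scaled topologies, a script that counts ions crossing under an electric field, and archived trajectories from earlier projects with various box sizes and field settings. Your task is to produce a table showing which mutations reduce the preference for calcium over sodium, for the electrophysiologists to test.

1. Label every run with its effective voltage, the product of charge-scaling factor, input field and box height. Identical fields can give different voltages.

2. Run all variants at one voltage of about 100 mV or less. Near 200 mV even wild type can look unselective, which would hide a mutation's effect. Reuse archived ratios only when their voltage matches, and list the others separately.

3. Get more events by adding time and replicates. Wild type passes only a few calcium ions per microsecond, but a stronger field changes the very ratio you are measuring.

4. Repeat each variant without calcium and compare sodium conductance and filter occupancy. Selectivity comes from calcium block, which should cut wild-type sodium conductance several hundredfold.

5. Tabulate raw counts and 95% intervals. A handful of sodium crossings leaves a ratio uncertain severalfold in either direction, so close variants may be impossible to rank.

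6. Check a lower voltage if a ranking is crucial. The 100 mV guideline rests on limited evidence and may shift between models.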